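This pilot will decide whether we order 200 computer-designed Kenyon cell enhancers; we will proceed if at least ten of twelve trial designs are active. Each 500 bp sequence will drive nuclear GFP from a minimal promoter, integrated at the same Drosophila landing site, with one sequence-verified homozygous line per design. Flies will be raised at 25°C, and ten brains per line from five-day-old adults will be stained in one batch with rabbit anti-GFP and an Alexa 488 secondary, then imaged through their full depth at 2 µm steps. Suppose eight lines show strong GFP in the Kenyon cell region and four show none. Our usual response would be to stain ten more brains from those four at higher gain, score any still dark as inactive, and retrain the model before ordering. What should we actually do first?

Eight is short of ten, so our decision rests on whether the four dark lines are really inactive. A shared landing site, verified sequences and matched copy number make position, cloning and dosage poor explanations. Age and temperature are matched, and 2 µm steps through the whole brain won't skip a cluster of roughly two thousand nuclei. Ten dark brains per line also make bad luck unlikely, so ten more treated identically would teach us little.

All of that assumes the cluster is there to be imaged. GFP is our only label, so Kenyon cells with a silent enhancer would look just like a brain that had lost those cells or changed their identity. The bright lines vouch only for their own brains.

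Nothing in the design suggests that a short enhancer driving GFP would do such harm, and we could reasonably have thought it unlikely. The warning comes from a small set of experimental results on synthetic enhancer lines, where those lacking Kenyon cell GFP can also lack the Kenyon cell marker Dachshund. Cell loss is suspected, but neither that nor its cause is established.

So we first stain about ten five-day-old brains from each dark line with mouse anti-Dachshund and a far-red secondary, together with the anti-GFP. A bright line in the same batch shows us the normal cluster, and Dachshund in other neurons confirms that the stain worked in each brain. A normal cluster without GFP means no detectable activity at this age. If both signals are missing, the line is inconclusive and must not enter the model as inactive.

We hold both the order and the retraining until then. Inconclusive lines would not count as successes either, so we would still have only eight of twelve shown to be active.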